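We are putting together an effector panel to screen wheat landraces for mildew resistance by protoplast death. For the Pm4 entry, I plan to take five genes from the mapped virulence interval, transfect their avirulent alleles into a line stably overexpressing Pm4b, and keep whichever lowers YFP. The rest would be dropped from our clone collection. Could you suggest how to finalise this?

Your selection would discard the gene behind that interval. It encodes the suppressor SvrPm4, which causes no death with Pm4b alone. The recognised effector, AvrPm4, sits on another chromosome and is largely conserved regardless of virulence.

Check that AvrPm4 is intact and expressed in a few of your virulent and avirulent isolates, and confirm that it lowers YFP in your Pm4b cells. Then transfect both the virulent and avirulent alleles of all five genes, each with and without AvrPm4, topping up DNA with GUS plasmid. Look for wells that stay brighter than those given AvrPm4 without a candidate. The SvrPm4 allele of virulent GBR_JIW2 reduces death in this setting, whereas that of avirulent CHE_96224 does not. Other variants, and suppression of Pm4a, would need their own tests.

A landrace that responds to AvrPm4 may therefore still be susceptible to local mildew. Make AvrPm4 your panel's Pm4 probe, and keep any rescuing allele and its counterpart for separate wells in combination with it.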